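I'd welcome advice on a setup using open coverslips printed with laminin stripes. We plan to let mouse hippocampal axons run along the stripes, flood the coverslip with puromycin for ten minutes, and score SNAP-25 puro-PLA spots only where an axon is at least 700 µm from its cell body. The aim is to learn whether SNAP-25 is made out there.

A distance cutoff cannot establish that. In chambered rat cortical neurons, 15 minutes of puromycin on cell bodies alone produces axonal Rtn-1C signal across 750-µm grooves. This is unconfirmed for your system, but flooding cannot exclude it.

Move to compartmented chambers. Start with 1.8 µM puromycin on axons only for 15 minutes, then fix immediately. Define background by pretreating axons with 40 nM emetine for 90 minutes. Pulse a sister chamber somatically, and image both sides of each to measure crossover. Claim local synthesis when axon-only labelling exceeds background and leaves cell bodies virtually clear.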